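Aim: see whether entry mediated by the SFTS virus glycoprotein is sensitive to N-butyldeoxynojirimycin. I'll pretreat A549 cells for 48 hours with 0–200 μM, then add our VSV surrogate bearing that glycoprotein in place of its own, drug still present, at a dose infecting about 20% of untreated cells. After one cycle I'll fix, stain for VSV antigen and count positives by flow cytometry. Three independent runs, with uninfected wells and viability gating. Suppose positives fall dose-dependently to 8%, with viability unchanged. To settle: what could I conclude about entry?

Counting antigen-positive cells after one cycle is a standard way to study entry with VSV surrogates. It relies on the treatment leaving the later steps, namely transcription, genome replication and translation, sufficiently intact for an entered cell to score positive. The question is whether that holds for this iminosugar.

N-butyldeoxynojirimycin inhibits glucosylceramide synthase and, at higher concentrations, the ER alpha-glucosidases. The VSV core replicates in the cytoplasm using proteins that need neither N-linked glycan processing nor, in any established way, glycosphingolipids. To reduce positives from 20% to 8% after entry, the drug would have to push 60% of infected cells below the staining threshold. VSV antigen is normally abundant, so that would require severe inhibition, which is unlikely given these targets and unchanged viability.

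The method also assumes that the incoming particles are equivalent. Glucosidase inhibition can impair viral glycoprotein folding, which would matter if the stock were made in treated cells or infection were allowed to spread. Here the glycoprotein is already folded on the inoculum, and the measurement ends after one cycle. Effects on progeny therefore cannot account for the decline. Meanwhile, 48 hours allows substantial turnover of host glycolipids, and 20% infection lies in the nearly linear range of the assay.

The supported conclusion is that entry mediated by the SFTS virus glycoprotein is sensitive to the drug in A549 cells, with infection reduced by about 60% at the strongest effect, most likely through a change in the host cell. A parallel surrogate bearing VSV G would confirm that the core is unaffected and show whether the effect is selective for this glycoprotein. Reduced glucosylceramide synthesis is a plausible mechanism, but separating it from altered host glycoprotein processing would need a more selective inhibitor or synthase knockdown. The assay does not distinguish attachment, uptake and fusion.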